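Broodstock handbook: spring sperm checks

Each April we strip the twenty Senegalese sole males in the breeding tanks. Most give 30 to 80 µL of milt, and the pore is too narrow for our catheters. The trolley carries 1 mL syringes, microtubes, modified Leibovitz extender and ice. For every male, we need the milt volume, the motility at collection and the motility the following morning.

Have extender in the syringe before touching the fish. Urine is practically unavoidable in stripped sole milt and appears to activate sperm by changing osmolality and pH. Collecting dry and measuring first leaves sperm unprotected for minutes, which costs motility and storage life.

1. Preload four times the lowest expected yield, here 120 µL for 30 µL. Note the reading and keep the extender right at the tip, so that milt meets it immediately.
2. Massage the testes gently and repeatedly, then press along the ducts to bring milt to the pore.
3. Draw each drop straight into the extender, urine included, and mix gently. Sorting drops wastes time and usable sperm. Keep the first portion, which may be the most motile, although the evidence is weak.
4. Measure now that the sperm are protected. Subtract the preload from the total to get milt volume. Check tiny yields by pipette in a microtube, since syringe markings are coarse.
5. Top up to four volumes of extender so that samples are comparable. A total of 180 µL contains 60 µL of milt and needs another 120 µL. If you overshoot, record the dilution factor as total volume divided by milt volume.
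6. Hold the tube over ice, then at 4°C, to slow deterioration. Motility still falls within six hours, so use sperm early.
7. Activate 1 µL in about 20 µL of seawater and read at 30 seconds, in triplicate. Reject samples with little or no movement, because appearance is a poor guide.
8. Retest next morning. Many samples reach zero, so report the proportion still motile and the motility among those.

If eggs are waiting, multiply diluted volume by its concentration and motile fraction, and provisionally allow 1,600 motile sperm per viable egg. Preloading is known to help motility, but a fertility advantage is unproven.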